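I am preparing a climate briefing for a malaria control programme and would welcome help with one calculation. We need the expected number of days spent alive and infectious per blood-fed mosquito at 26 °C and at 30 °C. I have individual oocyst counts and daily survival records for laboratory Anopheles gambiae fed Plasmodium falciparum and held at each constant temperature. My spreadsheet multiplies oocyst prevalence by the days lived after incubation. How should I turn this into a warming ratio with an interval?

Your ratio first needs one more factor, which is the probability that a mosquito with oocysts ever develops gland sporozoites. This conversion is close to one at 26 °C, but falls sharply beyond 28 °C, to around 15% at 30 °C. Omitting it inflates your ratio about sevenfold and could turn a decline into an apparent increase.

1. Estimate oocyst prevalence, O, at each temperature.

2. For a provisional answer, borrow the conversion values above as C. Early heat losses are not counted twice, since C applies only to mosquitoes that already have oocysts. Allow at least 10–20% for the hot value, which is thinly supported.

3. Check it with a new batch. Count oocysts, then examine glands from 10–60 females daily until prevalence stops rising, using the larger samples at 30 °C.

4. Fit midgut and gland data jointly at each temperature, treating gland positives as binomial with probability p(t) = O × C × F(t). Use F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k]. Here μ and k are the mean and dispersion parameters of the zero-truncated negative binomial oocyst loads, and G is the cumulative gamma distribution of development times. Until you have gland data, approximate F as switching from zero to one at your incubation time.

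5. Confirm that fitted C agrees with plateau gland prevalence divided by O.

6. Multiply p(t) by the probability of surviving to day t, and sum over days. Divide the 30 °C total by the 26 °C total.

7. Repeat that calculation across draws of all the uncertain quantities, and report the central 95% of the ratios.

State in the briefing that this compares days carrying sporozoites under constant laboratory conditions. It does not measure transmission per bite, and field populations or fluctuating temperatures need their own measurements.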